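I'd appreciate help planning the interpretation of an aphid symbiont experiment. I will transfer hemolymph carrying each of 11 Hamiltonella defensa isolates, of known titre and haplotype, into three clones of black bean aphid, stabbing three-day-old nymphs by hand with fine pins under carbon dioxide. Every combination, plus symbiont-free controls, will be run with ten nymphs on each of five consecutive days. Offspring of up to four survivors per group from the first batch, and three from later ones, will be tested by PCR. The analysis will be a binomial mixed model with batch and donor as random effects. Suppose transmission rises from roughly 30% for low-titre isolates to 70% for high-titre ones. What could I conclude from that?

The natural reading is that isolates reaching higher titres establish heritable infections more readily, plausibly because each stab delivers more bacteria.

Rougher stabbing on the first day could kill more nymphs or change that day's success rate. To create your trend, though, it would have to fall unevenly on high- and low-titre isolates. Every isolate and clone combination is run every day, so all share any bad day, and the batch term absorbs the overall shift. Deaths mainly reduce the number available to test, and the extra survivor sampled from the first batch adds only slightly to its weight, for all isolates alike. This would not plausibly produce a 40-point gap.

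Your reading holds. With up to about 48 recipients per isolate, a rise from 30% to 70% is substantial, roughly a fivefold increase in odds. If the titre slope is supported with haplotype and recipient clone in the model, and the 11 isolates treated as its replicates, you can conclude that higher-titre isolates transmit more successfully to surviving recipients and their offspring.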